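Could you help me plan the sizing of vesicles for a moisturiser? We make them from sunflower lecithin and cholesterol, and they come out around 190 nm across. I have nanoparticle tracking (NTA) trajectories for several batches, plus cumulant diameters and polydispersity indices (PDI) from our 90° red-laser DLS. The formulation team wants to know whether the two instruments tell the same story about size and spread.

Base the comparison on NTA's own number weighting. It is tempting to imitate DLS by applying a hollow-shell scattering weight, but that tends to leave the relative variance around 40% short of the PDI without reconciling the diameters. An uneven batch could then look well controlled. The likely cause is that the weight plays down both ends of the size range.

First, recover each distribution by iterative maximum likelihood. Begin with equal bins, and finish once chi-squared between the measured and predicted mean squared displacement histograms moves by less than 1%.

Next, scale the bins to fractions pᵢ that total one. Put m = Σpᵢdᵢ, where dᵢ is bin diameter, beside the cumulant diameter, and put Σpᵢ(dᵢ − m)²/m² beside the PDI. Widths within about 0.05 and an NTA mean up to a fifth smaller count as ordinary agreement.

Finally, send the team both sets of replicate values with their weightings labelled. These expectations come from limited experience with extruded phosphatidylcholine, so confirm them for your blend by comparing weighted and unweighted results with DLS across your batches.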